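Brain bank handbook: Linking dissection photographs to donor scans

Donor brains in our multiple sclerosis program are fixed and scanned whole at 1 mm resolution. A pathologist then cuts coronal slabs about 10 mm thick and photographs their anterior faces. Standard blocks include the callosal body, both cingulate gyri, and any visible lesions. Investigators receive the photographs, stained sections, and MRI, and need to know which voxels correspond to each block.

Register every photograph twice, once for each hemisphere, and blend the results. The fissure opens or closes on the bench, and the hemispheres appear to shear front to back. Even a flat cut may therefore lie at two MRI depths, which one smooth surface cannot capture. Callosal and cingulate blocks are especially affected.

1. Build a 3D MRI mask of each hemisphere so that neither side drags the other. Downsample the grayscale photograph to 1 mm.
2. Compute modality independent neighborhood descriptors (MIND), which describe each pixel's similarity to its eight neighbors and tolerate differing contrast. Minimize their summed Euclidean distance between photograph and resampled MRI with a bounded, gradient-free optimizer.
3. For each mask, search rigid poses across about 20 mm of depth and 30° about each axis. Refine the best candidates from coarse to fine to avoid false matches.
4. Fit a 3D affine transformation per side to absorb overall distortion.
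5. Fit in-plane displacements at about 32 evenly spaced control points, interpolating with Gaussian radial basis functions for smoothness.
6. Finish each side by optimizing all three displacement components together. This is essential, because it lets depth changes replace false in-plane corrections. Allow at least 6.5 mm through the plane, as a 3 mm cap can cut off real displacement.
7. Blend with T(x) = w(x)T_left(x) + (1 − w(x))T_right(x) to prevent a seam. Taper w smoothly from one to zero across the midline. This weighting is untested, so choose a width that aligns the callosum without folding.
8. Overlay gray-white boundaries after every stage, including blending. Differing anatomical patterns suggest wrong depth. The Jacobian should show local size changes of roughly 10%.
9. Refine histology directly against MRI within about 2 mm of depth, since sections lie beneath the face. Prefer linear refinement, because featureless tissue invites excessive warping.

A bilateral fit is acceptable if both sides and the midline already align. Shearing is inferred and blending is supported only visually, so measure accuracy with independent landmarks.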